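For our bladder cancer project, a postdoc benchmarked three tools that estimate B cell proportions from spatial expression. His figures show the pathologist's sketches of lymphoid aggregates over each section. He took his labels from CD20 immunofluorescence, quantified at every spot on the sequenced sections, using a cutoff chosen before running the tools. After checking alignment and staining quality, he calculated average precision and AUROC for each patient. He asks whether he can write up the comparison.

Hand-drawn outlines record where someone marked an infiltrate, and whole dense aggregates can lie outside them. When such drawings supply the labels, a tool can be penalized for discovering real tissue features. Disputed spots then need blinded regrading alongside annotated and random spots before anyone trusts the ranking.

His labels come from a CD20 measurement at every spot. An aggregate absent from the sketches still stains and still counts as positive, so a tool that finds it receives credit. The sketches play no part in the scores. His routine analysis is appropriate, and there is no reason to recruit a second pathologist to search for omissions.

He can finish as follows.

1. He should describe how the stain was assigned to spots, state the cutoff, and record the quality checks he has already made. This lets readers reconstruct the reference.
2. He should list any spots removed for poor tissue or imaging, and use the same retained set for all three tools. Otherwise, one tool might face an easier task.
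3. He should keep the labels as measured. A confident prediction at a CD20-negative spot counts against the tool, while one at a CD20-positive spot counts in its favor, wherever the sketches fall.
4. He should tabulate both metrics by patient, with the proportion of positive spots beside them. Where a patient has no positive spots, these metrics are not meaningful, and he can show the distribution of predictions instead.
5. He should summarize differences between tools within patients and use patients as the units for uncertainty, since adjacent spots are not independent.
6. He should explain in the captions that the sketches are for orientation and that CD20 defines the reference.

With those details included, he can write up the ranking as a comparison of how well the tools locate CD20-rich tissue in these samples.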